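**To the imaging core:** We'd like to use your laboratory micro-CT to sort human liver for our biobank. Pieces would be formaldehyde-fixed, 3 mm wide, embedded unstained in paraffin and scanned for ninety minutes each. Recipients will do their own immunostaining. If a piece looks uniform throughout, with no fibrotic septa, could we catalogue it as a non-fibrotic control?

**Reply:** Your label would rest on seeing nothing in an object whose components all stop X-rays to a similar degree. Under those conditions, an image can look uniform whether or not there is structure inside. Wax fills the spaces in your tissue and is not much less dense than protein, which probably explains why some scanners show so little in liver. You could miss septa and send out scarred tissue as a control.

Paraffin works well in some laboratories and poorly in others, so we should establish what ours detects. Please send a known fibrotic specimen, and hold the rest in fixative. We'll scan a narrow wax core at length, apply drift correction and phase retrieval, and compare the slices with Sirius Red sections from the same core. A blank scan becomes informative only if the fine septa on those slides also show in our images.

Should they not, we'll try freeze-drying, which leaves air in the spaces and can bring out septa, portal triads and sinusoids without stain. Fixed pieces are acidified with acetic acid, washed in buffered saline and ultrapure water, dehydrated in ethanol, snap-frozen, lyophilised and scanned dry. They can then be rehydrated and embedded for your bank.

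Tell recipients that such pieces largely retain their architecture but may have only 30% of their original volume. Limited evidence supports H&E, Sirius Red, HepPar-1 and collagen IV staining afterwards, so bank an adjacent, conventionally processed piece against which they can test each antibody.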